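To time a treatment in the C. elegans gonad, biologists convert the distance that nuclei travel into hours. The usual conversion, an hour for each row, averages over a journey whose later part is slower, so it underestimates late transit times. Any schedule built on a general rate inherits its mismatch with the case at hand.

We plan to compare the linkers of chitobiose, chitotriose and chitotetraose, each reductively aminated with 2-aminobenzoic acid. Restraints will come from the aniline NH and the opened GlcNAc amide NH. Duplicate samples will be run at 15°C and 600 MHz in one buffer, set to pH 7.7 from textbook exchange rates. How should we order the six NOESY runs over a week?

All six runs depend on rates that were never measured for these compounds, and duplicates will simply repeat any error in them.

- The hour-per-row conversion corresponds to the textbook exchange rates.
- The slower nuclei correspond to linker protons with rates of their own.
- The short treatment corresponds to a week at an unfavourable pH.

Which way might it err? For a hyaluronan tetrasaccharide with the same label, the reported optimum is pH 9.4, although generic rates predict losing the amide above 9. That is only one compound, but it gives reason to suspect that 7.7 is too low, and that contacts weakened by exchange could be misread as long distances.

Give the first day to 1D spectra of each compound at 15°C, in 95% H2O and 5% D2O. Cover pH 6 to about 10, with extra points above 8.5. Then schedule one NOESY per compound where its weaker linker NH is clearest, leaving duplicates until last. Keep a slot for proton and carbon assignments at both the chosen pH and pH 6, and treat the structures as valid near neutrality only where the shifts barely change.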